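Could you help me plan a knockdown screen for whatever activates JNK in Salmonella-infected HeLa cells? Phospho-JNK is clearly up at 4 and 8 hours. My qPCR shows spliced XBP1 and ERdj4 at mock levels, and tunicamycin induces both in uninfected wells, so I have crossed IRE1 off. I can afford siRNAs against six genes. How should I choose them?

Excluding IRE1 on flat splicing is customary, but infection can deplete RTCB, the ligase that completes splicing, while phosphorylated IRE1 still signals to JNK. Put IRE1 back on your list.

Lyse with phosphatase inhibitors at 1, 4, 8 and 24 hours. Blot RTCB, phospho-IRE1 (Ser724) and total IRE1, and divide the infected phospho/total ratio by that of time-matched mock. Score a reproducible rise as activation, reporting splicing separately. Findings vary between labs, so check that two independent IRE1 siRNAs remove the band and blunt JNK activation before choosing other candidates.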